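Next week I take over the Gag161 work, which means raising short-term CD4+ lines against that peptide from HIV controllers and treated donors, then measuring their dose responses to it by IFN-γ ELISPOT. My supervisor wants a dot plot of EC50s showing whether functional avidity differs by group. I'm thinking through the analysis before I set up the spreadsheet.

I'd want more than EC50 if these were Gag293 lines, since controllers' lines stay positive at much lower doses of that peptide while the midpoints look alike. But mine are specific for Gag161, and there the bottom of the titration doesn't tell these two groups apart. Scoring the last positive dilution would uncover no hidden difference. The standard analysis fits this job, so I'll subtract background, fit each line's sigmoid and make the EC50 plot my supervisor wants.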